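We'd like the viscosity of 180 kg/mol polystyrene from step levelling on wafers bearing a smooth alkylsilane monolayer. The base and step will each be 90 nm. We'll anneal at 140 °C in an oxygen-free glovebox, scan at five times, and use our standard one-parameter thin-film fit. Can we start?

Oxidation is the usual worry, but your glovebox deals with that. My concern is that a one-parameter fit has already settled everything else, including zero slip. Mistaken presets displace whatever is estimated, much as prescribing too few attracting points in a model of visual memory mislocates the regions that draw people's responses. Sliding on your monolayer would be reported as low viscosity.

Silanes give less slip in levelling than in dewetting, but less may be plenty. On amorphous fluoropolymer, polystyrene above roughly 100 kg/mol keeps a slip length of 300–350 nm, scaling as monomer size times monomers between entanglements. Tens of nanometres describes short chains there. Evidence for silanes is thin, so measure yours: just 100 nm would make your viscosity about threefold low.

First add an identical film on bare silicon, annealed alongside. Take the viscosity from its no-slip fit, fix that, and fit only the slip length on the silane. A second thickness should reproduce it.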